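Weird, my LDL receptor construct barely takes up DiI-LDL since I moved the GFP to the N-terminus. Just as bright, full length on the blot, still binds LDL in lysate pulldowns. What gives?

My best bet is that the receptor isn't reaching the surface. Protein stuck inside can be bright, full length and able to bind LDL once you lyse the cells.

Check where the GFP sits relative to the signal peptide. If it went at the very start, it probably disrupts ER targeting, and it needs moving to just after the cleavage site (after residue 21 in human LDLR). However, LDL binding suggests that the disulfide-rich repeats have folded in the ER, so ER retention fits better. EGFP can form stray disulfides there, so I'd use monomeric superfolder GFP or cysteine-free moxGFP, with a flexible linker of 10 to 15 residues.

The next possibility is that it reaches the surface, but GFP hinders LDL binding there, which a pulldown with excess ligand could hide. A longer linker or a small HA tag should help. Less likely, the recloning damaged the cytoplasmic tail needed for internalization, so sequence the whole plasmid.

The quickest way to separate these is to stain live, unpermeabilized cells on ice with anti-GFP and a far-red secondary. In parallel wells, bind DiI-LDL at about 10 µg/mL for an hour at 4°C, wash in calcium-containing buffer, and warm one set to 37°C for 15 to 30 minutes. Include your old construct as the positive control for binding and uptake, and untransfected cells for background. No surface GFP means a trafficking defect, surface GFP without DiI means impaired binding, and DiI that stays at the surface after warming means failed endocytosis.

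Your existing blot may hold a clue, too. Mature LDLR runs near 160 kDa and the ER precursor near 120 kDa, so with 27 kDa of GFP added, the precursor can easily pass for full-length mature receptor. Run it beside the old fusion, and confirm with Endo H, which shifts the ER form.

If you don't need an extracellular tag, go back to the C-terminal version.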